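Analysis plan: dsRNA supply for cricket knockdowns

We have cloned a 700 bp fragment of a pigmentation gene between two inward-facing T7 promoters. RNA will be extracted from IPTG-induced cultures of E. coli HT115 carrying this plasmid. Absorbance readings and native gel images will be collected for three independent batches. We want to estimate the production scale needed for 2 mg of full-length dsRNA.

We will retain the existing construct. Inward-facing promoters carry a severalfold yield penalty when both strands are transcribed together in vitro, where outward-facing promoters with separate target copies are preferable. Our RNA is made inside E. coli. There, for targets of about 400 bp or more, the usual layout yields as much or somewhat more, so a 700 bp insert gives no reason to redesign.

The analysis will proceed as follows.

1. We will remove DNA and single-stranded RNA, then purify the duplex, so that host nucleic acids do not inflate the readings.
2. We will calculate micrograms as A260 × 46.5 × dilution factor × sample volume in mL.
3. We will estimate the proportion of each sample in the full-length band, excluding shorter duplexes and slower species.
4. We will multiply mass by that proportion and divide by the culture volume, reporting the mean and range across batches.

The required culture volume will be 2,000 µg divided by the mean full-length yield per litre, with a margin based on the poorest batch.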